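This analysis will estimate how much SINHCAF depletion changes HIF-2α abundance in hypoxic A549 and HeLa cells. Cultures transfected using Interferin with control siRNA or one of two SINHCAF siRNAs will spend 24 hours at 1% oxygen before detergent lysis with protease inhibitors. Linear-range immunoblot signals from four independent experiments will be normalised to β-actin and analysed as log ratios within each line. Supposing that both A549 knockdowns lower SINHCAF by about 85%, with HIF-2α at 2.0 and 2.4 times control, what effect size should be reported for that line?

Control and knockdown cultures share the transfection reagent, exposure to duplex RNA and hypoxic incubation, so general transfection stress should largely cancel. Sequence-specific off-target silencing would not cancel, because each siRNA has its own unintended targets. To explain the result, however, two different sequences would each have to double HIF-2α by accident. Their similar depletion and similar responses make SINHCAF loss much the likelier cause.

Reoxygenation during harvest also deserves consideration, since HIF-2α degrades within minutes in air and ordinary protease inhibitors do not protect it before lysis. Equal fractional losses cancel in the ratio. A false doubling would require controls to lose consistently twice as large a factor across four experiments, which is unlikely with prompt, matched harvesting.

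Similarly, any effect of hypoxia on β-actin is shared by all samples. Only a knockdown-specific change would bias the comparison, and actin would have to fall by about half relative to total protein with both siRNAs to account for it. Nothing given suggests such a shift.

The A549 result should be reported as an approximately 2.2-fold increase in HIF-2α over control siRNA after 24 hours at 1% oxygen, at about 85% SINHCAF depletion. This is the geometric mean of 2.0 and 2.4, corresponding to a mean log2 ratio of 1.13. Both individual values should accompany it, with confidence intervals calculated from the four experiments' log ratios. Because the siRNAs share a control, their log ratios should be averaged within each experiment for the combined interval.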